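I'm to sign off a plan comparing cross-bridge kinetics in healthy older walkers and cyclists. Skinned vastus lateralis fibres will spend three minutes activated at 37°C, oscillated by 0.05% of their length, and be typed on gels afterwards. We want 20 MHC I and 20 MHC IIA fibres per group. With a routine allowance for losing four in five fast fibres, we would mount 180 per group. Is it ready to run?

That allowance is a failure rate that nobody has measured under this procedure. Such rates reflect what was done to a specimen as well as what it is, so they can travel badly from a rough assay to a mild one. Fast fibres are known for falling apart when warm, but the damage probably depends heavily on how they are gripped and how far they are moved. Ours will hardly move. We could be overestimating losses tenfold and booking weeks of needless work.

Properly prepared, both types tolerate three minutes at 37°C, with only about 3–5% excluded. I'll send the plan back with three requirements, to be adopted together: fix both ends with glutaraldehyde and clip onto the fixed regions, activate once at 15°C before warming, and keep the tiny oscillation. We'll reject fibres that lose over 10% of their tension or fit poorly. Allowing a cautious 12% means testing 23 per type. Slow fibres, at roughly 35% of those picked, then set the total, so I'll book about 65 per group.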